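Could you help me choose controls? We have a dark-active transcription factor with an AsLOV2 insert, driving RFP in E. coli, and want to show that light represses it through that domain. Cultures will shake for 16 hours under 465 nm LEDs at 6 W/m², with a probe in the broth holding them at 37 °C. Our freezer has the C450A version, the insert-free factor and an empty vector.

Most people would ask about lamp heating, but regulating the broth itself takes care of that. I would think harder about the tempting control, in which one small change is trusted to abolish a response. Disabling something often leaves part of it working, and a long experiment can make that remainder count. In deuterium magnetic resonance imaging, room lights can add radio noise even when switched off, probably because their power supplies stay live. Comparing on with off then wrongly clears the lighting, and the proper reference is to cut the circuit at the breaker.

C450A is your wall switch, since it removes the cysteine that bonds to the flavin but leaves the flavin absorbing light. If its RFP fell along with your hybrid's, you might conclude that repression had nothing to do with the domain.

Expect it to fall. C450A protects against brief handling light, but 16 hours at your intensity turns such hybrids off even in shaken cultures, probably through flavin photoreduction. Use the insert-free factor as your unresponsive control and the empty vector as background. Grow all four strains lit and dark, divide fluorescence by culture density, and calculate each dark-to-lit ratio. Attribute repression to the domain if the hybrid drops toward background while the insert-free factor stays high.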